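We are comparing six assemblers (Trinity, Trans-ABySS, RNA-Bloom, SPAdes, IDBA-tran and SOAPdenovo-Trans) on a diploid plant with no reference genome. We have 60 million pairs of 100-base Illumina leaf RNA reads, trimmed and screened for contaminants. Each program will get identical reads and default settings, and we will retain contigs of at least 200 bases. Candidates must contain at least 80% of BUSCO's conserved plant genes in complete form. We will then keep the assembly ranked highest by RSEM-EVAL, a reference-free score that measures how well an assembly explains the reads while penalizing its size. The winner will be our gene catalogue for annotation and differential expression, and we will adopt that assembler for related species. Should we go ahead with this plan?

Leaf tissue will not express every conserved gene, but most BUSCO genes are broadly expressed, and 60 million pairs should put 80% within reach. Default settings may favor some programs, yet that is acceptable when the aim is to pick a tool to use at its defaults.

I am less comfortable with what winning means. RSEM-EVAL rewards explaining reads, whereas a gene catalogue needs about one entry per gene. A diploid plant supplies two alleles and often several isoforms, so would the size penalty stop them being kept separately? Each extra base costs about ln 4, or 1.4 log units, making a second 1,500-base copy cost roughly 2,100. With 1% sequencing error, removing one mismatch from a read gains around five or six. If the alleles differ at one site per hundred bases, about 400 reads from the second allele pay for its contig. With 120 million reads over perhaps 25,000 expressed genes, the average is nearly 5,000 each. Even allowing for skewed expression and lower heterozygosity, many duplicates could improve the score.

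The BUSCO threshold would not catch this, because complete genes include both single-copy and duplicated ones. A highly redundant assembly could therefore pass and rank first. Annotation would then inflate gene families, while reads divided among near-identical contigs would give smaller, less certain counts. Allelic differences between plants could even look like differential expression. Adopting that assembler for relatives would carry the same risk forward.

I am fairly sure these criteria can favor redundancy, although its extent depends on this plant's heterozygosity and splicing, and results differ between labs on whether RSEM-EVAL actually favors redundant assemblies. I would run the six assemblers but change the selection. First, collapse each assembly into putative genes by the same procedure, and compare single-copy and duplicated BUSCO fractions among the representatives, using RSEM-EVAL as supporting evidence. Second, sum counts within those gene clusters for differential expression. The top raw score alone should choose neither your catalogue nor your future assembler.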